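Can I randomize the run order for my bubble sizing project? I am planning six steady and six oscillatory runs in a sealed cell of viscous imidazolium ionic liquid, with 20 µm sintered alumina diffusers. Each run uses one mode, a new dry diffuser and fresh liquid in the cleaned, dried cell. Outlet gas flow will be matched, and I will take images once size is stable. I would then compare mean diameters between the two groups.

Yes, you can. Order becomes a problem when a steady measurement uses a diffuser or liquid that has already experienced oscillation. Steady bubbles can then be smaller than they originally were, which narrows the apparent gap between modes.

Your runs each get a new diffuser and fresh liquid, so no steady run inherits that history. Randomizing also helps protect against unrelated changes, such as room temperature over the day. Shuffle all twelve runs, treat each run's mean diameter as one replicate, and compare the groups as planned.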